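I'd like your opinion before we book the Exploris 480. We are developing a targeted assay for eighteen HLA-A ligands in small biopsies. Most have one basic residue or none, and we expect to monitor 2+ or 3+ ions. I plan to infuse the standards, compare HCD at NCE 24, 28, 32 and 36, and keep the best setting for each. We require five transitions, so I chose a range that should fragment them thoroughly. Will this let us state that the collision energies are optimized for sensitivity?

No, because your range may exclude the best settings for many of these targets. When a precursor's charge exceeds its count of Arg, Lys and His, it belongs to a group with lower optimal energies on this instrument. The optimum can be in the mid-teens, in which case your comparison would pick 24 without ever showing you the peak. Requiring five transitions doesn't rule this out, since several specific fragments can already be well formed at such low energies.

Keep the infusions, but cover NCE 4 to 42 in steps of 2 for each charge state from 1+ to 4+ that you can see. Acquire five scans per setting in random order. Considering only fragments at least three residues long, select the energy that maximizes the mean intensity of the fifth strongest. Report a clear gain over 30 where the ratio is at least 1.5 and a one-sided Welch's test gives p below 0.05.

Begin with the precursors that have excess charge, finish all eighteen peptides, and build the biopsy assay on the measured optima.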